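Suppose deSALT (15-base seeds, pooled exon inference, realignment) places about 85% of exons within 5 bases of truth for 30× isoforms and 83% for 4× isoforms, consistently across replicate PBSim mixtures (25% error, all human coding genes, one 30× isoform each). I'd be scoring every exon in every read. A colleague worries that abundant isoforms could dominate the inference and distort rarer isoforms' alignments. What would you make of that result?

The obvious reading is that deSALT places exons nearly as accurately for rare isoforms as for abundant ones. Pooling could pull a rare isoform's boundaries towards nearby splice sites of the dominant isoform, but you score each abundance class against known truth, so widespread distortion would open a large gap. Yours is consistently about two points, despite a 7.5-fold coverage difference. Shared exons contribute to that agreement, so a claim specifically about alternative splice sites would need those scored separately, but shared exons are a legitimate part of these reads. For overall exon placement, the straightforward reading holds: rarer isoforms align almost as well in this simulation.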